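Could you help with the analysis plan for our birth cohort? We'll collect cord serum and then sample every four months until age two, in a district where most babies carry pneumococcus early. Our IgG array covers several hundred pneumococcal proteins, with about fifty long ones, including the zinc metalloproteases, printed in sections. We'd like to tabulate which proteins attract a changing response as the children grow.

Each section captures antibodies to a different part of its protein, so one protein can yield several age curves. Usually they move together. ZmpB is an exception in heavily colonised infants: its conserved N-terminal region stays bright while responses to the rest mature. Its maximum hides that maturation, and even its mean looks nearly flat.

Plot each section's normalised log signal against age before filling in your table. To decide which plots to read first, calculate the Pearson correlation over time for every pair of a protein's sections within each child, then average by protein. Begin with bright proteins that correlate no better than those near background. That is a rough guide, with no validated threshold. Don't rely on seeing the top section switch, because one can lead throughout.

For parallel curves, use either the maximum or the mean. For a lone responding section, report that section. Wherever the brightest is flat and others change, give the dominant region and the other sections separate rows.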